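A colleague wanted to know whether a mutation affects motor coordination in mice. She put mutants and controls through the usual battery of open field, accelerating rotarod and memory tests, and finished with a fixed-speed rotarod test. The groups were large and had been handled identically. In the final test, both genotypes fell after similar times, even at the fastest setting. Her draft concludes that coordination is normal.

The conclusion goes too far, because the accelerating sessions were practice for the final test. Impaired mice can gain more from identical practice than controls do, and may catch up at every speed. Large groups do not remove that bias.

She should test littermates that have never been on a rod. Failing that, she should give these mice a hard, unfamiliar task, such as a rapidly reversing rod, alongside a repeat of the familiar test. Impairment confined to the naive mice or the new task would suggest compensation. Meanwhile, her draft should say that no difference was detected in rotarod-experienced mice and that a compensated deficit remains possible.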